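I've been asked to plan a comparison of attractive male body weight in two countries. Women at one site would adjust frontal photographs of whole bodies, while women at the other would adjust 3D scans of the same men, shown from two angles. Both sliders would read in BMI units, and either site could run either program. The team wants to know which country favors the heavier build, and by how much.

Most people would start by subtracting one site's mean from the other's. But that mixes country with image format. With young white men's faces, women choose about 1.4 BMI units more in two-view 3D than in frontal photographs, so I should anticipate a format effect for bodies and check for it. To convert between programs, I'd need women at each site to adjust the same men in both, in random order, and I'd average their paired differences. I'll request both programs at both sites and compare countries within each format.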